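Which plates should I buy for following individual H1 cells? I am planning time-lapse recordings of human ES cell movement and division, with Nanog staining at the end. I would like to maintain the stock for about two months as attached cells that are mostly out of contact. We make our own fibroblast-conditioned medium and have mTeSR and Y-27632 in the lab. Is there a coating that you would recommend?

The natural first attempt is Matrigel plus an overnight dose of Y-27632, but you will soon be filming colonies. Even leaving 10 µM inhibitor on does not break up established colonies on that coating.

Buy plain, untreated polystyrene. It sounds like a recipe for floating clumps, but H1 cells attach to it and self-renew mostly apart when you do the following. Dissociate them, plate roughly 10,000 per cm² in your conditioned medium, and include 10 µM Y-27632 in every feed. Split with trypsin-EDTA every 3–4 days, as little clusters develop when the dish fills. Growth is a bit slower than on Matrigel, and Nanog and Oct3/4 stay on.

ROCK inhibition slackens cell-cell junctions, which is a plausible explanation for the spacing. The attachment itself is unexplained.

Hands-on experience is that most cells won't stick without the inhibitor, and that they won't stick to bare plastic in mTeSR even with it. Long-term chromosome stability is still an open question, so book karyotype checks during your two months and start with conditioned medium on uncoated plates.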